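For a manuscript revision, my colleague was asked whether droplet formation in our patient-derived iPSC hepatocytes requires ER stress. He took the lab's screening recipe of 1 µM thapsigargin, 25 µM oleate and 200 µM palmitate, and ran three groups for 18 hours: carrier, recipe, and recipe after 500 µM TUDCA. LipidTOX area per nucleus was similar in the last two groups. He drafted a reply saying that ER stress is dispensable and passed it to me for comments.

I would hold the reply, because this much palmitate can conceal a TUDCA response completely. Rescue that is evident at 50 µM or below may be marginal at 100 µM and gone at 200 µM. His three groups also cannot show what thapsigargin contributed. At this load it may account for less than half the staining. Overloading of the chaperone could further explain the lost response, but that remains conjecture.

Above all, he needs lighter loads with matching fatty-acid-only wells. He should keep 25 µM oleate, because thapsigargin yields few droplets by itself, and set palmitate at 0, 50, 100 and 200 µM. Each level should be crossed with the presence or absence of 1 µM thapsigargin and of 500 µM TUDCA pretreatment. Carrier and each drug alone bring the total to 19 groups, run in triplicate. The main comparisons should be declared beforehand as 0 and 50 µM.

For each level, call the 18-hour lipid per nucleus F with fatty acids, S with thapsigargin added, and R with TUDCA as well. Thapsigargin's contribution is (S − F)/S, and the proportion of it reversed is (S − R)/(S − F), which becomes unstable as S approaches F. The cutoffs are not established across donors or albumin ratios, so he should pilot this, choose the lowest load with a clear gap, and confirm rescue in fresh differentiations.

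I would also want steady nuclear counts, a look at TUDCA's effect without thapsigargin, and CHOP and spliced XBP1 at around 4 hours. Unless those markers drop, a negative lipid result carries little weight. Obeticholic acid at 20 µM, started 24 hours early, would provide a positive control in the original recipe.

If only the lighter loads respond, his reply should say that the data support an ER stress contribution at those loads, while acknowledging TUDCA's other activities.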